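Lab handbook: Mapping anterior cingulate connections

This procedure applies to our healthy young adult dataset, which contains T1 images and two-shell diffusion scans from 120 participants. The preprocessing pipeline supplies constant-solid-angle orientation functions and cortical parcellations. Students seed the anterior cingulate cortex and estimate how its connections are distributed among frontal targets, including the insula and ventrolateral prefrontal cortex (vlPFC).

Streamlines are generated by following local orientation amplitudes. In deep frontal white matter, anterior–posterior bundles dominate those amplitudes, so real lateral connections often go missing.

1. Run standard tracking first, because reliably visible pathways need no correction. Continue if insular and vlPFC routes are scarce and the intervening orientations run mainly front to back.
2. Mask the crossing white matter lateral to the cingulate and above the orbitofrontal cortex. Omit the gray–white boundary, where alignment is poor.
3. Align voxels and orientations across participants, and sample a few hundred shared directions, so that amplitudes are comparable.
4. Inside the mask in native space, divide each amplitude by its across-participant standard deviation for that voxel and direction. This key step promotes weak but consistent orientations.
5. Retrack with unchanged settings, so that differences reflect the reweighting alone.
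6. Compare routes with macaque tracing, and expect gains mainly in the insula and vlPFC. Uniform gains suggest flattened distributions.
7. Report both versions, because human ground truth is lacking and the benefit is untested with multi-tissue deconvolution.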